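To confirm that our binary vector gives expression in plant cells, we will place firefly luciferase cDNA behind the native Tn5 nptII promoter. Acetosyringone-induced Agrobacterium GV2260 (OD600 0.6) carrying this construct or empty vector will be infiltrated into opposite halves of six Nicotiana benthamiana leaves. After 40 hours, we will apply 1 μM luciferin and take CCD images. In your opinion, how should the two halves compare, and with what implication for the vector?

The obvious reading is that light from the luciferase halves, against dark empty-vector halves, would show that the vector expresses in plant cells.

But which cells would be making the enzyme? The native Tn5 nptII promoter is bacterial. When nptII serves as a plant marker, it is given a plant-active promoter such as nos or 35S. The native promoter should do very little in a plant nucleus, but it works in Agrobacterium, which can translate an intronless luciferase cDNA and will still be abundant at 40 hours. The empty vector cannot distinguish these sources because it removes luciferase from both. Also, 1 μM luciferin is roughly a thousandth of the usual concentration, so the signal may be faint or undetectable.

Any extra light from the construct halves will therefore most likely be bacterial, and the experiment cannot validate the vector. Use 35S driving an intron-containing luciferase, which bacteria cannot splice, with about 1 mM luciferin and a bacteria-only control. Light from those leaves would demonstrate plant expression.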